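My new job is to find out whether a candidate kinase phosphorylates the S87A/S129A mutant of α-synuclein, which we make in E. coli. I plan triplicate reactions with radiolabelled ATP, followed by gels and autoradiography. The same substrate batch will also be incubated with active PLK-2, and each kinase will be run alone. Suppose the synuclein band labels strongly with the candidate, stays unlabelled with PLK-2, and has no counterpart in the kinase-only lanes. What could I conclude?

Radiolabel records only phosphate transferred during the reaction. Anything already on the protein is invisible to it, and there are no spectra to misassign.

I would have to be more careful if I were listing sites by mass spectrometry. There, bacterially expressed α-synuclein can give phosphosites with ATP alone, and identification by itself would not implicate my kinase. Results on that are uneven across labs, so I would check our batch with at least three identically processed kinase-free reactions.

Here, though, the PLK-2 lanes contain the same substrate and the same labelled ATP. If something in the substrate preparation could label it, those lanes would show a band too, and in the case I am supposing they don't. The kinase-only lanes rule out a labelled protein from the enzyme stock running at the same position.

I can therefore quantify the band as usual, subtract local background and compare the replicates. Given that pattern, I will conclude that the candidate kinase preparation phosphorylates α-synuclein at one or more residues other than 87 and 129.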